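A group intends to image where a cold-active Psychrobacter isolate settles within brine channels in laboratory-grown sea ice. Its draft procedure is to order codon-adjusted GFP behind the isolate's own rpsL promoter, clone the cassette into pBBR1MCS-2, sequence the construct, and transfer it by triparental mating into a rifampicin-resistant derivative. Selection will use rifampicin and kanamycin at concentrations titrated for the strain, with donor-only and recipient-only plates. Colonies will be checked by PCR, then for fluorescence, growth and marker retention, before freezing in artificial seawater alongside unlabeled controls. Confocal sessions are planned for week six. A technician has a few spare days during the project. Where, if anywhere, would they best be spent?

Most of this procedure has been fitted to the isolate. Its own promoter and adjusted codons address expression, titrated antibiotics and single-parent plates address selection, and PCR excludes spontaneous resistant colonies. GFP may mature slowly in the cold, but cells can accumulate it before freezing, and fluorescence is checked at that stage. Growth tests and unlabeled controls cover the burden of labeling. Extra days would add little to any of these.

The component taken on trust is the plasmid backbone. The pBBR1 replicon came from Bordetella and earned its broad-host-range reputation largely in mesophiles such as Escherichia, Pseudomonas and the rhizobia. It works where its replication protein is expressed and cooperates with the host's machinery at the growth temperature. A cold-active Psychrobacter, in the Moraxellaceae, differs in both lineage and temperature, and being Gram-negative does not guarantee compatibility. Laboratories have had mixed results with this vector in the genus, and it does work in at least one strain. Nothing stated shows that this isolate can maintain the plasmid, and the native promoter driving GFP does nothing for replication.

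Failure is only a risk, but the schedule makes it expensive. The marker retention test requires colonies, so a replicon that cannot establish would first appear as blank plates after synthesis, cloning and sequencing. With a slowly growing recipient, little time would remain to rebuild before week six. Yet the empty vector already carries the origin, mobilization functions and kanamycin marker, so it can be tested immediately, with a few days of bench work spread around incubation.

The technician's time is best spent at the very start, mating empty pBBR1MCS-2 into the rifampicin-resistant derivative while the cassette is being synthesized, with a known permissive recipient alongside to show that the donor and helper work. If the isolate yields colonies that regrow under selection and contain recoverable plasmid, cloning should proceed as drafted. If only the permissive recipient does, the cassette should go instead into a mobilizable shuttle vector with a native Psychrobacter replicon. If neither does, the mating itself needs correcting before the backbone is judged.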